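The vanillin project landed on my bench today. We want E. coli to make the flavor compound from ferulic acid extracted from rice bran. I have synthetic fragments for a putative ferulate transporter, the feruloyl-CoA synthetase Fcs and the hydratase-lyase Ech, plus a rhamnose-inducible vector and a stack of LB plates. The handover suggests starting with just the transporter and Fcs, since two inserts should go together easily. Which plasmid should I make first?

I think the three-insert version is the safer start. Even without rhamnose I should expect some expression, and LB might contain acids that Fcs accepts. Transporter plus Fcs could then strand CoA in unusable thioesters and stop correct colonies from forming. Ech converts feruloyl-CoA into vanillin and acetyl-CoA, returning CoA to circulation, and a little activity should cover trace input. So Ech goes onto the same plasmid in the same reaction. I am extrapolating from limited benzoate evidence. To check, I can see whether the Ech-free version is easier to recover on defined medium.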